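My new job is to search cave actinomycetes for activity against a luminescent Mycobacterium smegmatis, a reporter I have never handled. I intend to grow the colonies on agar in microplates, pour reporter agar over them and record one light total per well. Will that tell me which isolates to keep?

I could lose good ones. Overlays can leave a shining edge around potent producers, perhaps because hydrophobic antibiotics spread poorly, and that edge counts toward the total. Broth cuts wrong calls markedly for Staphylococcus aureus, yet hardly matters for Escherichia coli Xen14. So I will try both on known producers, one with a hydrophobic product, plus a vigorous nonproducer, reporter alone and blanks, reading and imaging after one and two days. If producers go dark in broth and the nonproducer stays bright, I will use broth and keep hits that pass a separate inhibition test.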